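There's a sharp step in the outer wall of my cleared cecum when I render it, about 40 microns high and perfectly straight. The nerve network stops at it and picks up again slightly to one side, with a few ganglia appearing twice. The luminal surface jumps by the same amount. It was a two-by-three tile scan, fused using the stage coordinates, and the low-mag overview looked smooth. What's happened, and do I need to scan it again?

That's a stitching error at a tile boundary, and you probably don't need to rescan. Both surfaces jumping equally means one tile is displaced in z, while the duplicated ganglia show that the overlap is misregistered. Fusing by stage coordinates leaves these offsets uncorrected.

Most likely the sample settled or slipped between tiles, particularly if only one seam is affected. A similar offset at every seam points instead to stage calibration, pixel size or misalignment between the stage and imaging axes.

I'd recover it this way:

1. Open the two raw tiles on either side of the step and find the same ganglion in both. Its position gives you the offset. Repeat near the top and bottom of the stack, since a constant offset means a simple translation will fix it.
2. Check the voxel dimensions, then restitch the raw tiles by image content. Use BigStitcher, or Fiji's Grid/Collection stitching with "Compute overlap" on, starting from the stage positions and registering on the nerve channel.
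3. Make sure any shift limits comfortably exceed 40 microns. If registration fails, move the tile manually by your measured offset and refine from there. If the offset varies along the seam, try affine registration using interest points.
4. Before fusing, display neighboring tiles in different colors and inspect the XZ and YZ views. Ganglia should coincide and fibers should run straight through. Blend only afterward, because blending can disguise a bad join.

Redo any measurements from the old fusion, since it double counts ganglia and breaks fibers. Keep the sample in its clearing medium, in the dark, until you're satisfied.

Rescan only if the raw tiles are gone, the overlap is too small to register, or movement has distorted individual stacks. In that case, equilibrate the cecum in the imaging medium overnight, secure it, let it settle in the chamber for 30 minutes, and use 15 to 20% overlap.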